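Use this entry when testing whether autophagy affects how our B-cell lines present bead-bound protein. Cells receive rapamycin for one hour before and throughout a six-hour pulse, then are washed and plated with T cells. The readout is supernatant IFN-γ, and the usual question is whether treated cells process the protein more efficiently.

1. Design for reduced IFN-γ, because rapamycin can suppress responses after washing, even while inducing autophagy. Pilot first, as supporting evidence is sparse.
2. Give every condition a response-matched, subsaturating minimal-peptide partner. Peptide skips processing, so its decline exposes suppression that viability, uptake and MHC-I checks can miss.
3. Subtract the peptide ln(drug/vehicle) from the bead ln(drug/vehicle), and test this difference across experiments. Suppression shared equally cancels.
4. Measure labelled-bead uptake before calling any remainder processing, because ingesting more or fewer beads also changes that difference.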